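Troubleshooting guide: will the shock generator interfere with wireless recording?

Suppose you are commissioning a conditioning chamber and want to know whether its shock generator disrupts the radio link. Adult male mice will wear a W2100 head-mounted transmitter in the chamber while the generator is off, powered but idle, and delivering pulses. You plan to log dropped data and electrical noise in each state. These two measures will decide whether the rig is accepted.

A mouse that props its transmitter on the floor or wall looks the same whether it is resting or freezing. Adult male C57BL/6N mice do this with the W2100, and it prevents scoring when immobility is meant to indicate fear. Your acceptance test, however, uses only dropouts and noise. Both come from the receiver's data, and neither requires knowing why a mouse is still.

Put the generator's trigger and the recording on a common clock. Take equal-length windows in the off, idle and pulsing states. For each, calculate percent dropout as 100 times missing samples divided by expected samples, and measure root-mean-square noise in your recording band. Note amplifier saturation and recovery time separately, since an electrical artifact can occur while the radio link remains intact. Keep the receiver in one place throughout.

If losses or noise rise with generator activity, inspect grounding, cable routing and antenna placement, then measure again. Run the test with the equipped mice as planned, and accept the rig if both measures meet your recording requirements.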